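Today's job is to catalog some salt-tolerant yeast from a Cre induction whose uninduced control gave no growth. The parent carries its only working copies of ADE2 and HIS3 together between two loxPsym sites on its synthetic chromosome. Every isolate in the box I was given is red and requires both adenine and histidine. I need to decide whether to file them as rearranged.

I would worry if growth after induction were my only evidence, because cells that dodge recombination can account for most stress survivors despite a clean control. But each of these isolates has lost two markers that share a loxPsym-flanked segment. Deletion explains that readily, whereas two separate inactivating mutations would be very unlikely. Each therefore already displays a structural change in the chromosome itself, and I need no extra selection for Cre activity. I will file them as rearranged, leaving open which change, if any, explains their salt tolerance.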